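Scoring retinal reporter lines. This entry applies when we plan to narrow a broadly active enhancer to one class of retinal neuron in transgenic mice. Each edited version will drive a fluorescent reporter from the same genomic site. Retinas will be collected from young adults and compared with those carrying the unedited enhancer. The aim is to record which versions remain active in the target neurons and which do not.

1. Include an independent marker of the target neurons. A dark reporter cannot tell you whether those neurons are there. Flies with synthetic Kenyon cell enhancers can lack both reporter and cell marker, and it costs little to see whether our mice do the same.

2. Stain the dark line, a working line and the parental strain together, adding a nuclear dye and a second marker. A shared batch makes differences interpretable.

3. Image the full thickness of the relevant layer so that you do not miss cells. Repeat the stain if control tissue, or other cells that should carry the marker, are blank.

4. If the neurons look normal, record no detectable activity at this age.

5. If both signals are missing, record exactly that. You may suspect that the neurons have gone or changed, but a faint marker over an inactive enhancer would look similar.

6. Make new animals only after confirming the marker's absence. Our first try would be an outcross or another founder. Until then, enter that version as inconclusive.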